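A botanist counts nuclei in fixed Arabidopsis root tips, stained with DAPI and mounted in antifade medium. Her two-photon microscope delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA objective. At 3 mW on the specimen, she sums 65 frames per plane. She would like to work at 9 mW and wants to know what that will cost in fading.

**1. Will the nuclei fade 27 times faster?**

Probably not. That figure assumes cubic bleaching, but exponents do not transfer reliably between dyes. Under these conditions, fixed DAPI has a bleaching exponent b above 1 and no higher than about 2. With power ratio r = 3, the rate rises by r^b, or about 3–9 times.

**2. How much more will each finished image bleach?**

The dose should change little, because she needs fewer frames. The signal exponent s is about 1.7, so matching the photon count takes 65 × 3^(−1.7), or about 10 frames. The dose changes by r^(b−s), or 0.5–1.4 times. She should plan on the upper end, and on about 1.8 times if saturation holds the signal gain to fivefold.

**3. How can she confirm this?**

These estimates rest on little evidence, so she should measure signal per frame, S, and fading rate per frame, k, on fresh roots at three or more powers. She can then choose the fastest setting with acceptable k/S and inspect finished images at matched counts.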